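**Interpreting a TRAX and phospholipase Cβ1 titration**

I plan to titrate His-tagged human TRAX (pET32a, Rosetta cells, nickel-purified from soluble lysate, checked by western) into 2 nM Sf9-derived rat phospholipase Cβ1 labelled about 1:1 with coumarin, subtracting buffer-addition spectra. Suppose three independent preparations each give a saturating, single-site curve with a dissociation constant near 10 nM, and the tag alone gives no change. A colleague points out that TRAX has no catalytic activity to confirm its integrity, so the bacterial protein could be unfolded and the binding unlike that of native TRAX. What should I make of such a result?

Let's ask what unfolded TRAX would have to do to give us this curve. The concern is reasonable, since pET32a supplies a thioredoxin tag that can keep imperfect protein soluble, and a western tells us identity without folding. But nonspecific sticking usually gives weak, heterogeneous or poorly saturating binding that varies between preparations. We have single-site saturation near 10 nM three times, with nothing from the tag. Misfolded protein would have to supply a tight, reproducible interaction with a limited number of sites. That is possible, but much less likely than a functional binding surface. Lack of an enzyme assay is no evidence of damage.

Now suppose only some of our TRAX is competent. We would then be overstating its concentration, so if half were inactive, the true constant would be roughly 5 nM. That changes the number modestly and leaves tight binding intact. Circular dichroism and size exclusion could refine this, but our reading need not wait for them.

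We should also ask whether we are merely titrating out the labelled enzyme. At half saturation, 2 nM phospholipase holds about 1 nM TRAX, roughly a 10% correction that a quadratic fit handles.

So we should take this as good evidence that TRAX binds phospholipase Cβ1 directly and tightly in vitro, with an apparent dissociation constant near 10 nM. Unfolding is an unlikely explanation. How much complex forms in cells, where TRAX also associates with translin, is a separate question.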